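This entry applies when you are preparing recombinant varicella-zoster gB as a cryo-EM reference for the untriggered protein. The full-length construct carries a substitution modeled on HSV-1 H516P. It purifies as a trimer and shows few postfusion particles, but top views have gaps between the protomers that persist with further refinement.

Suspect the proline. Closed gB and postfusion gB both depend on straight central helices, so breaking them can strand the trimer in an open, primed conformation. Revert the substitution and solubilize full-length wild type in DDM/CHS at pH 8. For HSV-1, this leaves around four in five trimers closed, and the proline-free S392C/A527C disulfide makes closure uniform. If necessary, choose a corresponding pair from your own closed map. These expectations may not carry over to varicella-zoster gB, so confirm by 3D classification that the helices straighten and the gaps disappear.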